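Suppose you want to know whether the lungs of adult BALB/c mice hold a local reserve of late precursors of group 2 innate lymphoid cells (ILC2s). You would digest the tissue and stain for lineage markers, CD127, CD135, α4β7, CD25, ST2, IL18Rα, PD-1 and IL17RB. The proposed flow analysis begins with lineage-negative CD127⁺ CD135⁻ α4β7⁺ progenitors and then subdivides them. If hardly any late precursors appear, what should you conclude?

Declaring the reserve absent could mistake discarded cells for missing ones. A cytometer counts a cell only if it passes every gate. If N cells meet the other criteria and a fraction p clears the α4β7 threshold, the reported count is pN. A small result can therefore reflect either a small N or a small p.

In resting marrow of adult C57BL/6J mice, late ILC2 precursors are α4β7-low, and a positive gate catches only some. That pattern isn't established for lung or for BALB/c mice. If it carries over, your count would fall short by (1 − p)N, so measure N directly.

1. Select live single cells negative for CD3ε, CD4, CD5, CD8α, CD11b, CD11c, CD19, NK1.1, Gr-1, B220 and Ter119. The usual NK1.1 antibody doesn't label BALB/c natural killer cells, so don't rely on it to remove them.
2. Keep CD127⁺ CD135⁻ events, recording α4β7 without selecting on it.
3. Recheck ST2 and IL18Rα in your lung digest against controls that each lack one antibody, before fixing boundaries or sorting.
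4. If they resolve, take ST2⁻ IL18Rα⁺ cells. Use ST2 to remove ILC2s because, in C57BL/6J marrow, CD25 overlooks roughly 5% of the ST2⁺ ones.
5. Count PD-1⁻ IL17RB⁺ cells to obtain N, your candidate late precursors.
6. Stain resting adult C57BL/6J marrow alongside. Its PD-1⁺ IL17RB⁻ uncommitted progenitors should be α4β7-bright, and otherwise the stain needs fixing. Then calculate p as the number of lung candidates inside the proposed gate divided by N.
7. Test sorted candidates for ILC2 potential by looking for CD25⁺ ICOS-high cells after five days on OP9-DL1 stroma.

Differentiated ILC2s lacking ST2 could pass both the gates and the culture test. Describe the population as candidate precursors, and base your conclusion on N, counted with no α4β7 requirement.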